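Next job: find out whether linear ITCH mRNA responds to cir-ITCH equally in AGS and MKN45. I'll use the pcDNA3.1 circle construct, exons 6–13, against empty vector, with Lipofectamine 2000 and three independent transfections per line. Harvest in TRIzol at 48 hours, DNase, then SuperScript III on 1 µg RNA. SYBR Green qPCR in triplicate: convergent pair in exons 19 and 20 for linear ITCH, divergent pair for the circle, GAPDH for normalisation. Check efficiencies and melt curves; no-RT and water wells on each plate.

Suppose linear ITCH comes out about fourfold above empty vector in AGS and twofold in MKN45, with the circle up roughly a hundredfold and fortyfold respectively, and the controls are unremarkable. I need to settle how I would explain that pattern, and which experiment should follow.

The first thing to check is whether your construct could supply the linear signal itself. It can't, because exons 19 and 20 lie outside the exon 6–13 insert, so neither the plasmid nor its unspliced or concatemeric transcripts carry that amplicon. With clean controls, the rise reflects endogenous ITCH RNA.

The comparison between lines depends more on dose. The circle rose 2.5 times as much in AGS, and the linear response was twice as large, or three times if you compare the increments above baseline. Those ratios are close enough that a difference in delivery or circle production could explain the whole gap, and a twofold difference in transfected fraction between lines is quite ordinary. Circle fold changes also depend on each line's endogenous baseline, so they aren't absolute doses.

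The other question is whether the circle is the active product, since these vectors also make linear by-products containing the same exons. That wouldn't undo the measured rise, but it matters for mechanism. Sequestration of microRNAs that repress ITCH is a reasonable hypothesis, though these measurements don't test it.

I would say that the cir-ITCH construct raises linear ITCH mRNA in both lines, with the larger AGS response roughly tracking its greater circle overexpression. The pattern gives you no evidence that AGS is intrinsically more sensitive, nor does it establish equal sensitivity.

Next, titrate the plasmid in both lines, holding total DNA constant with empty vector, and measure the transfected fraction with co-transfected GFP, ideally sorting the positive cells. Plot linear ITCH induction against circle abundance per cell, using random-primed cDNA and an RNA standard, and confirm the circle by RNase R resistance and junction sequencing. Include a circularisation-defective construct. Overlapping curves, which I think likelier, would mean dose explains the difference. Curves that separate at matched circle levels would justify looking for line-specific regulation, such as differing microRNA abundance.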